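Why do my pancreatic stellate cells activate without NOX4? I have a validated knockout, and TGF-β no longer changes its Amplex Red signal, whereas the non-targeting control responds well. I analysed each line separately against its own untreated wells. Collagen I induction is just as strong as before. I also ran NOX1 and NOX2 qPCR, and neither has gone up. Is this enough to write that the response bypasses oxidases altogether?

Best answer: Not yet. You have shown that peroxide stops rising, but you haven't shown that it is low. What does untreated knockout look like next to untreated control?

Divide the amount of H₂O₂ by mg protein and by hours of collection, and put all four conditions on one axis. You may find the knockout sitting high with or without TGF-β. In hepatic stellate cells, NOX1 can keep peroxide up after NOX4 is lost, and it does so without extra NOX1 expression. What increases is p22phox, which both enzymes use. Your qPCR never looked there, so blot for it and check NOXO1, NOXA1, RAC1 and the NOX2 partners too.

The deciding experiment is a transient NOX1 knockdown in your knockout, with non-targeting siRNA alongside. If peroxide and collagen induction both collapse, your single knockout was concealing oxidase dependence. Back that up by silencing the two genes individually and together in unedited cells and one more line.

Not every lab sees this, so treat it as something to check in pancreatic cells.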